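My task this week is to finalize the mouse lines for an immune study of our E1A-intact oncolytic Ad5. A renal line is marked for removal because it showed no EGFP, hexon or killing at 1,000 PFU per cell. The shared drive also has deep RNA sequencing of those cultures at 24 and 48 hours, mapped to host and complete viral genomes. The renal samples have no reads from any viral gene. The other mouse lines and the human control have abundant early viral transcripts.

Is there any reason to overrule the removal? I would hesitate if fluorescence, hexon and viability were all I had. Those can all be negative when a mouse cell admits the virus and stalls after early expression. Such a line still makes E1A, may raise MHC I and CD80, and can be worth treating in vivo.

That explanation requires E1A transcripts, though, and the sequencing would have caught them. The reference covered the whole virus, the samples came from the highest dose at suitable times, and the human control shows that both the stock and the detection worked. The renal cells have no viral transcripts at all. There is no sign of an early infection hiding behind the dark reporter, and another blot would only ask the same question again.

I will drop the renal line as proposed and record that viral expression, including E1A, was undetectable with this virus under these conditions. The remaining lines can move on to surface staining and efficacy testing in immunocompetent mice. I can send the final list today.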